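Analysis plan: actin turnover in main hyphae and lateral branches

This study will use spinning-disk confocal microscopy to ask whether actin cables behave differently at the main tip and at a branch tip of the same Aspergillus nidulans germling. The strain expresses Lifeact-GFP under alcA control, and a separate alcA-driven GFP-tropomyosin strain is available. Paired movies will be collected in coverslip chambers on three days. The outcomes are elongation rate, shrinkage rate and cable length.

**1. Set marker expression.** Lifeact cultures will be grown overnight at 28°C and imaged in minimal medium with 2% threonine plus 0.01% glucose. This is the most consequential choice in the plan. Conventional glycerol medium yields enough Lifeact to slow elongation around sixfold and roughly triple cable length. Neither confocal optics nor pairing removes that effect, because the cables themselves are altered. Inducer combined with trace repressor gives less expression than glycerol and largely restores turnover.

**2. Calibrate in the final chambers.** We will test 0.005%, 0.01% and 0.02% glucose, each with 2% threonine, and adopt the faintest condition that permits tracking at both kinds of tip. Threonine alone is unsuitable because it causes swelling and extra branches, while 0.1% glucose leaves little signal. Inoculum, volume and culture age will then be held constant, as glucose consumption may shift expression.

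**3. Acquire and measure.** Each tip will be recorded every 200 ms for 60 s. Only cables remaining in focus will be scored. Rates will equal length change divided by elapsed time, with elongation and shrinkage treated separately. Length will be taken immediately before disassembly.

**4. Check the conditions.** Main tips should be normally shaped, with cables near 2–5 µm and rates near 0.4–0.6 µm/s. Meshes or rates around 0.1 µm/s will prompt fresh cultures with slightly more glucose.

**5. Consult the reference.** The tropomyosin strain will be grown in 2% glycerol, which gives it near-native expression, since the mixed medium leaves it without clear cables. Dual labelling will not count as validation, because Lifeact would stabilize the cables seen by both markers.

**6. Compare and report.** Branch-minus-main differences will be calculated per germling and summarized by day. The medium has only limited support, from wide-field imaging, so any remaining gap from the reference will be reported as possible marker perturbation.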